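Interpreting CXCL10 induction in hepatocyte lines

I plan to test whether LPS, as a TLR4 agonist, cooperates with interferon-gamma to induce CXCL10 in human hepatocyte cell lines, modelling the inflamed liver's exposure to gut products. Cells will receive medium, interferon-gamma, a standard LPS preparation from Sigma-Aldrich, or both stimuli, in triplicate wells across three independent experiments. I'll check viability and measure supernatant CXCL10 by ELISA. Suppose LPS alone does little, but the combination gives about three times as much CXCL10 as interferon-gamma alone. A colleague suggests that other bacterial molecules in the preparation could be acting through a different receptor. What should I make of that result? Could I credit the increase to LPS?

Your colleague's explanation requires that the preparation contain another agonist and that your cells respond to it. Both are likely here. Standard LPS preparations commonly carry bacterial lipoproteins, which activate TLR2 at ng/ml concentrations. As a rough illustration, 1% contamination of a 1 µg/ml dose would supply 10 ng/ml. Human hepatocyte lines can respond to TLR2 agonists, while their TLR4 signalling is often weak, so a minor contaminant could account for much of the effect.

The pattern won't distinguish the two. Either receptor activates NF-κB, which cooperates with interferon-driven STAT1 at the CXCL10 promoter, so either could do little alone and give a threefold boost in combination. Your controls and repeats cannot separate them either, because the contaminants go into exactly the wells that receive LPS.

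Run ultrapure, lipoprotein-depleted LPS beside the standard preparation, with and without interferon-gamma, and include Pam3CSK4 to test TLR2 responsiveness. Then inhibit TLR4 with TAK-242 and, separately, TLR2 with a blocking antibody. If ultrapure LPS reproduces the boost and TAK-242 removes it, LPS is acting through TLR4. If only the standard preparation works and TLR2 blockade removes its effect, lipoproteins are the likely cause.

As planned, the experiment would show that this bacterial preparation cooperates with interferon-gamma to induce CXCL10, but you could not yet credit the increase to LPS or TLR4.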